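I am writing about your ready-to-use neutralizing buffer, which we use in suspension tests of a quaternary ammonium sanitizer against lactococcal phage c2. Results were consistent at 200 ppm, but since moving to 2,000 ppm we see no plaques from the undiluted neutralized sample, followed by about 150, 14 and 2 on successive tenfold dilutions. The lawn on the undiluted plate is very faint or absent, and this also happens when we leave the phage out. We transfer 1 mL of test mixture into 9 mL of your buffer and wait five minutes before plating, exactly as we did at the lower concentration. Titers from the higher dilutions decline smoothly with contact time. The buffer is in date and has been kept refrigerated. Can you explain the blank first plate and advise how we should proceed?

The blank plate is almost certainly caused by sanitizer carryover. At 2,000 ppm, the buffer receives ten times as much quaternary ammonium compound, and the excess inhibits your Lactococcus. Without a lawn there can be no plaques, and your phage-free result rules out confluent lysis.

We suggest transferring 0.1 mL into 9.9 mL of buffer, or 1 mL into 99 mL, which restores the load that worked at 200 ppm. Mix immediately and keep the five-minute hold, since waiting longer will not add capacity. This raises your detection limit tenfold, which you can offset with a higher-titer stock or by plating 1 mL across several plates.

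Validate the change by mixing sanitizer and buffer at the new ratio, adding a countable amount of c2, and holding for your longest bench time before plating undiluted. You should see a normal lawn and recovery comparable to water and buffer-only controls, within your method's limits. If not, use a stronger lecithin and polysorbate 80 neutralizer or a detergent-removal column, checking phage recovery again.

Your counts of 150, 14 and 2 scale properly, but residual sanitizer may have kept acting on the phage during the hold. Please repeat the 2,000 ppm tests before reporting them, and record the blank plates as invalid rather than zero.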